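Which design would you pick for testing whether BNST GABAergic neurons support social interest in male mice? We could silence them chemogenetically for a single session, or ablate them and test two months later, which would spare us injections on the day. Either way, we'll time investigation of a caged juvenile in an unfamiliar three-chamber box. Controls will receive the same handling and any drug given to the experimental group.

Off-target drug effects are the usual concern, but your controls get the drug too.

The larger difference is how long inhibition is missing. Prolonged loss can leave downstream circuits liable to seizures, which interrupt whatever behavior is being timed.

Ablating these neurons can cause epilepsy within one to two months, probably by disinhibiting the posterior basolateral amygdala, and a strange box is the kind of setting that appears to elicit attacks. A mouse immobile during or after one would ignore the juvenile, and you would wrongly score it as unsociable.

Choose acute silencing, but include EEG, because that approach isn't established as seizure-free either. Record it with synchronized video in both groups, covering several home-cage days, the dosing, the transfer and the social test itself. Compare inactive spells with the trace, report any seizures, and calculate investigation with and without ictal and postictal periods before attributing a deficit to social interest.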